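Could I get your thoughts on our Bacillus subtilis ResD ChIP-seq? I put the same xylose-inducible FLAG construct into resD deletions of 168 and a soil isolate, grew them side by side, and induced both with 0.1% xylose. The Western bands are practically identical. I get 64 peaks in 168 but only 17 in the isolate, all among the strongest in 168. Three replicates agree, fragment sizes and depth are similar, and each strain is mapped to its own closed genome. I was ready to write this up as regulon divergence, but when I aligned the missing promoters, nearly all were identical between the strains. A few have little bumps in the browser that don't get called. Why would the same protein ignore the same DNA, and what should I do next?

My best bet is that less of the ResD is phosphorylated in the soil isolate. A Western measures total protein, while occupancy at many promoters depends on activation by ResE, which may differ severalfold between strains. Keeping only the strongest sites, with small bumps at others, fits less active protein, so I wouldn't call this regulon divergence yet. Peak counts can't establish the cause, though. Lower phosphorylation removes sites for some regulators and adds them for others, so measure it directly.

1. ResE signalling may differ. The strains could experience different oxygen limitation even side by side, through growth rate, clumping or matrix production. Also compare their resE sequences and deletion junctions, because resE lies immediately downstream of resD and a polar deletion could reduce its expression. Match the oxygen conditions or restore resE as appropriate.
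2. The IP may be less efficient in the isolate. Wild strains can make more matrix and proteases, which reduce recovery despite similar starting bands. Blot input, flow-through and eluate, and improve washing of the cells, lysis and protease inhibition if capture is poor.
3. Another regulator may alter access to the DNA. This is more plausible if the losses cluster among promoters sharing a regulator, such as NsrR, than if they simply follow peak strength.

Start with the data you have. Plot enrichment over input at all 64 orthologous sites in one strain against the other, ignoring peak calls and separating promoter from non-promoter sites. If the 17 shared peaks are weaker too, you have a general reduction in signal that pushes the others below threshold.

Then grow both strains at 0.1% and about 0.4% xylose, with and without a controlled anaerobic shift with nitrate, and confirm that ResD rises with dose. Run a Phos-tag Western on fresh, cold, unboiled extracts with a heated control, measure resE and the targets nasD and hmp by RT-qPCR, and do ChIP-qPCR at two retained and three missing sites. If the isolate has less phosphorylated ResD and the missing sites return with stronger induction or activation, that points to signalling. If they don't return and capture is good, put the 168 resE allele into the isolate.

For the final comparison, repeat ChIP-seq in both strains at both doses, since extra induction may recover sites in the isolate while raising background in 168. Count a site as shared if it passes in each strain at either dose, and report each dose separately too.

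Check target expression in the wild type parents too, since that separates a natural difference worth writing up from a construction artefact.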